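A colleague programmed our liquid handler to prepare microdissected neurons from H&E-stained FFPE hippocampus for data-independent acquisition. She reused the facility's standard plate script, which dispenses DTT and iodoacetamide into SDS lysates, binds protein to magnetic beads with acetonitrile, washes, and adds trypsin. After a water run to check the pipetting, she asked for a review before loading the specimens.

The script follows convention by reducing and alkylating in the lysate, but with H&E material that can sacrifice up to 80% of the peptides before any acquisition begins. Eosin is probably responsible. Reorder the program to bind protein to 200 µg of beads in 70% acetonitrile, wash twice in 70% ethanol and once in acetonitrile, and resuspend in ammonium bicarbonate. Only then dispense DTT, iodoacetamide and trypsin in turn. Recovery should return to roughly unstained levels. Evidence is limited, so assay peptides from spare stained and unstained tissue under both scripts.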